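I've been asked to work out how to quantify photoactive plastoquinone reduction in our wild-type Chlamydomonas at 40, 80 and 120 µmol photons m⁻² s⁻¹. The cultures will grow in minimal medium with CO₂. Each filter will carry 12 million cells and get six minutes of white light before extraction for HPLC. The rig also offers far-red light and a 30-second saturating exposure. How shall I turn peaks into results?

The tempting scale runs from far-red at zero to saturation at 100. But then half a minute would define the limit for something lasting twelve times as long. That works only if the amount of material able to respond stays fixed. Where molecules drift between an active compartment and a reserve, time brings more of them within reach, and brightness can't substitute for time.

Here the active compartment is the plastoquinone serving photosystem II, and the reserve is stored plastoquinone, which my solvent extracts too. My six-minute samples could thus read too high as thylakoid percentages. If I trimmed them to 100, I might erase real differences among the three intensities.

The size of the effect is something I have to know about this alga. Brief saturation reduces about half of its total plastoquinone, yet five minutes of moderate light can reduce about two-thirds, probably by exchange with storage. A matching DBMIB control only supports saturation of the quickly reached part.

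So my primary result will be F, the untreated plastoquinol signal divided by that of an aliquot reduced with 5 mM NaBH₄. Beside it I'll list F_ox, after ten minutes of far-red, and F_red, after 30 seconds at 2,000 µmol m⁻² s⁻¹. Then I'll give 100 × (F − F_ox)/(F_red − F_ox), label it an index, and keep every value above 100%.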